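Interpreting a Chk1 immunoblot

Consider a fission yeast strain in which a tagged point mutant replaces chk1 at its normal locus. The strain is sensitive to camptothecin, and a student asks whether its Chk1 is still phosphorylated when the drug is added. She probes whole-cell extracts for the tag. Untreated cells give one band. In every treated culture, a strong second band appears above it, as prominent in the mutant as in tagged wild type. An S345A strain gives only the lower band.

Compare the treated and untreated lanes, and accept the induced upper band as evidence of phosphorylation. The weakness of this assay concerns absent shifts, since a slightly phosphorylated protein can look unmodified. Such cases require immunoprecipitation from about 10 mg of extract protein, followed by phospho-S345 and tag blots. Here the mutant's slower form is plainly visible in every treated culture, so sensitivity is not in question and enrichment is unnecessary. The student records a positive result and goes on to investigate why the strain is drug-sensitive.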